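A growth assay is meant to show how strongly a drug inhibits malaria parasites. Fosmidomycin stops them making certain essential lipids, but they can scavenge a replacement from human plasma in the medium. Growth continues, and the drug seems weaker than it does without plasma lipids.

A bleaching assay is meant to show a silencing RNA passing between plant cells. Mutants with impaired passage can still turn pale around their veins, probably because sap and less affected channels deliver the RNA. In the first assay, and probably in the other, a second supply line keeps the signal going.

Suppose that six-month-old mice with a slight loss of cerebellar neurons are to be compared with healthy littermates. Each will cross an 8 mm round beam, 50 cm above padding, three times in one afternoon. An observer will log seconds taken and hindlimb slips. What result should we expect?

Neither number says how the animal travelled, so a replacement method could cover for the damaged one.

| Case | Impaired route | Replacement | Readout |
|---|---|---|---|
| Parasite | Lipid synthesis | Scavenging | Growth |
| Leaf | Cell-to-cell passage | Probably sap and other channels | Bleaching |
| Mouse | Walking | Crawling | Crossing time |

Expect that the groups may look more alike than they are. Crawling can match walking for speed, and clasping might also limit slips. This isn't assured: reports conflict, and some lines that crawl are slower too.

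Plasma lipids can be stripped out, but crawling is visible and can simply be scored.

- Film three trials per mouse on each of 12, 10, 8 and 6 mm beams. A deficit may emerge only in the middle of that range, or only at its narrow end.
- Before reading times or slips, mark every trial as walk, crawl or fail, without knowing the group. Belly dragging or side clasping counts as crawling.
- Compare walking success at each diameter, keeping failures in the denominator.
- Report times and slips by style, and check whether your own mice crawl and walk a given beam at similar speeds.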